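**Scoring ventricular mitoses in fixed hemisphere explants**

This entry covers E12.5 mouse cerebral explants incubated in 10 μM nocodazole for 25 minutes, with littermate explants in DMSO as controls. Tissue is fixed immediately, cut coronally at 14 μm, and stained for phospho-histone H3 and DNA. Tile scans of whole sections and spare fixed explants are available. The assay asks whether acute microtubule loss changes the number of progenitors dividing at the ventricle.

1. **Match sections by anatomical level.** Choose two landmarks recognizable in every scan, such as the hem and the pallial-subpallial boundary, so that you compare equivalent tissue.

2. **Trace the entire apical contour between them.** Nocodazole can flatten progenitors, thinning the wall and making this contour about 1.2–1.3 times as long. That alone removes around 20% from mitoses per unit length. A window of standard width conceals the change.

3. **Calculate s = treated length / control littermate length.** Obtain it afresh for each dose, duration and mounting method, because other groups' findings are inconsistent and your tissue may not expand. If you have live images, use the treated after/before ratio divided by the DMSO after/before ratio.

4. **Count the apical positive cells.** Raw density is 100 × count / traced length in μm. Do not interpret it yet, since it mixes cell number with cell spacing.

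5. **Multiply each treated explant's density by s.** This is the essential step, as it restores the count to the length that the tissue would have occupied without drug. Total counts between the landmarks provide an equivalent comparison.

6. **Verify spreading by another route.** Measure wall thickness, and stain the spare explants for ZO-1 to view them en face. Thinner walls and bigger endfeet help distinguish true expansion from poorly matched sections.

7. **Examine mean endfoot area.** An increase near s² indicates equal expansion along and across the section. In that case, replace s with s², because a 14 μm section also samples fewer cells through its depth. This can reverse the result.

8. **Report raw density, s and corrected density.** Propagate the uncertainty in s, which may be as large as a small remaining effect.

9. **Interpret only what remains.** A deficit is consistent with hindered apical nuclear migration. Measuring blocked arrivals requires live imaging, because slower mitotic exit also affects the count.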